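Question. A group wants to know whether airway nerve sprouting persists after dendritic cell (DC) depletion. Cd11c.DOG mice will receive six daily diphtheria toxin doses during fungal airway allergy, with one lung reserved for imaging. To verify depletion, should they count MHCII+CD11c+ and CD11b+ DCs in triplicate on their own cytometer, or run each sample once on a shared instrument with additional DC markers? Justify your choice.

Model answer. The first option measures aggregates of distinct populations. An aggregate stays still when its components move in opposite directions, however precisely it is measured. A neuron firing at two opposite phases of a stimulus illustrates this, since averaging its spike phases suggests that it isn't following the stimulus at all.

The opposing components here are conventional DCs, which are lost, and CD64+ inflammatory DCs, which become more numerous than in controls during repeated dosing in this model. Triplicates could agree perfectly on an unchanged count, leading the group to throw out informative nerve images.

They should use the shared instrument, because inflammatory DCs can fully mask effective depletion in both broad gates. The additional markers should include XCR1, Mgl2, CD26 and CD64. Macrophages must be excluded by a combination of markers, as removing all CD64+ cells would also remove the expanding DCs. After separating CD26-low CD64+ DCs from CD26-high cDC2s, the group should verify depletion by lower absolute numbers of XCR1+ cDC1s and Mgl2+ cDC2s than in equally challenged, toxin-treated wild types.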